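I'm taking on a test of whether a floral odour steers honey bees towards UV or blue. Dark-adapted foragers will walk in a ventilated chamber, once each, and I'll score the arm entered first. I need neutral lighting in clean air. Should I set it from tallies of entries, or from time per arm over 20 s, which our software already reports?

The software's figure collapses successive stages into one, and an effect confined to one stage can vanish among the rest. I'm reminded of mutant kidney cells whose contraction signal is excessive just before division, yet looks normal in extracts of all stages together.

My brief stage is the initial choice. Long stays in UV probably compensate for scarce entries, so equal time would conceal a tilt towards blue that I might attribute to the odour.

I'll use the tallies, because time matching dims UV until only about a third of bees choose it first. I'll fit entry fraction against log intensity ratio at my final trial length, pick 0.5, and see whether new bees confirm this untested match. I'll also plot occupancy each second and run clean-air controls alongside the scented group.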